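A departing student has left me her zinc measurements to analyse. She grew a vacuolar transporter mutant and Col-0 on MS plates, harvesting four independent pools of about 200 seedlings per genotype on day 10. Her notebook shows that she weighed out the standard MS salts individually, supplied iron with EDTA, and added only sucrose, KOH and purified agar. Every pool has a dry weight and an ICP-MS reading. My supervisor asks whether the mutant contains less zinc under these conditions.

The obvious first move is to express zinc per gram of dry weight and compare the genotypes directly. Is there any reason not to?

I would hesitate if the plates had come from a premix of uncertain composition. Such powders can contain citrate, which can reduce seedling iron and affect zinc differently in mutant and control, even on a shared plate. But she assembled the standard formula herself, and nothing she added supplies citrate. That concern doesn't apply, and the existing samples answer the question.

I'll check the digestion blanks and reference material, then multiply each blank-corrected concentration by its digest volume and any dilution factor and divide by dry weight. Each pool counts as one replicate, giving four per genotype. I'll plot all eight values, run Welch's t-test on their logarithms, and back-transform the difference to get a mutant-to-Col-0 ratio with a 95% confidence interval. I'll report that as the result for ten-day-old seedlings on lab-made MS, with her recipe in the methods.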